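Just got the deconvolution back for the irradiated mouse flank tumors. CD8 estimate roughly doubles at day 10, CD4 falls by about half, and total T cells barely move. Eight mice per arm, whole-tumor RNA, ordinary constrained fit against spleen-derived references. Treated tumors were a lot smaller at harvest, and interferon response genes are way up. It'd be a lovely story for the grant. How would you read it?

I'd read it as promising, but the CD4 to CD8 switch is unproven. CD8 enrichment ten days after irradiation is plausible. However, opposite changes with a flat total are also exactly what a regression produces when it reallocates signal between two similar references.

That is my first concern here, because resting splenic cells are a poor match for activated tumor T cells. Interferon-induced and cytotoxic genes, including those from NK cells, can pull the fit toward CD8. Refit without interferon response and proliferation genes, ideally using tumor-derived references that include NK, myeloid and malignant cells. Check whether residuals are worse in treated tumors, which would suggest reference mismatch. In linear-scale least squares, a few genes that are modest in spleen but extreme in tumors can decide the split. If the shift persists, try removing each tumor's most expressed signature gene from all samples and the reference, then refitting. Treat this as a sensitivity check, since pruning until the pattern disappears could erase a real treatment effect.

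The quickest check is to plot Cd8a, Cd8b1, Cd4, Foxp3, Cd3e and Ncr1 for each mouse. Cd8b1 is especially useful because some dendritic cells express Cd8a. If Cd8b1 rises and Cd4 falls relative to Cd3e, and the shift survives refitting, I'd believe the composition changed. If mainly Gzmb, Nkg7 and interferon targets move, activation or NK cells are the better explanation.

Even a real shift need not mean recruitment. These estimates are relative, and a doubled CD8 share in a tumor a third the size could mean fewer CD8 cells overall. Check the denominator too, since an immune-only fit constrained to sum to one says nothing about total infiltration.

To settle it, I'd run day 10 flow on six to eight mice per arm, with viability dye, CD45, CD3, CD4, CD8, FoxP3, an NK marker and counting beads. Report cells per milligram and per tumor, adding size-matched untreated tumors if possible. If the deadline is close and you saved tissue, CD8 and CD4 staining is faster.

For the grant, you could write, "Irradiated tumors were smaller and showed a strong interferon response, with deconvolution suggesting a shift toward CD8 T cells that we will test directly." If the marker check fails, lead with the interferon result alone.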